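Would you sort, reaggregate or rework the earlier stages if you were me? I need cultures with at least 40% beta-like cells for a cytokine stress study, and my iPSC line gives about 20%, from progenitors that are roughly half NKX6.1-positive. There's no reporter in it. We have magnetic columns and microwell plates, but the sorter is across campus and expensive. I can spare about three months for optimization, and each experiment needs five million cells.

I'd enrich on your magnetic columns using CD49a, then reaggregate in the microwells. CD49a enriches stem cell-derived beta-like cells without a reporter, and this is your likeliest route past 40% in three months. Reaggregation alone depletes non-endocrine cells, but may not double your purity.

First, costain CD49a, C-peptide, NKX6.1 and chromogranin A to check that the marker separates your line's beta-like cells. Then, about a week into the final stage, dissociate gently with TrypLE or Accutase, add DNase, strain, and label with CD49a-PE followed by anti-PE beads. Seed 1,000 to 1,500 cells per microwell with 10 µM Y-27632 for the first day, and allow five to seven days of recovery. Reaggregate some unsorted cells alongside, and skip the columns if those reliably reach 40% C-peptide/NKX6.1 double-positive.

Yield will be the main constraint. Fifty million starting cells contain ten million beta-like cells, so if you recover 30% of those at 60% purity, you have just five million cells in total. Budget 50 to 100 million per experiment until you know your losses.

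I'd spend the first month on that comparison, the second scaling up, and the third confirming it in independent batches. Half NKX6.1-positive is usually workable, so limit upstream changes to a small parallel test, such as extending stage 4 by two days with EGF and nicotinamide. If your final cultures are mostly non-endocrine, prioritize endocrine induction instead, trying 1 µM latrunculin A for the first 24 hours of stage 5 if you work in planar culture. If that fails and your protocol lacks a BMP inhibitor, check the PDX1/NKX6.1 cells for the intestinal marker CDX2, which can signal poor endocrine potential. If many express it, test 50 ng/mL Noggin through stages 2 to 4, judging by beta-like yield.

If purity falls short, run a second column pass. Keep the sorter as a fallback for when CD49a separates the cells by flow but the columns can't.

For the cytokine study, measure purity after recovery and split each batch between treated and control wells. Wash out Y-27632, ALK5 inhibitor and added antioxidants such as N-acetylcysteine several days beforehand where feasible, since they can alter the stress response.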